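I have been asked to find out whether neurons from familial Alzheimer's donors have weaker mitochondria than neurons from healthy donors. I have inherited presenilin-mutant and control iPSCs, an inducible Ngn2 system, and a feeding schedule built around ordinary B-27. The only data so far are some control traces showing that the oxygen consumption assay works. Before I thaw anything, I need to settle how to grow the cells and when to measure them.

I should make B-27 minus antioxidants my primary condition, starting on day 5 for mutants and controls alike. On the inherited schedule, added antioxidants could prop up the mutants' spare capacity and hand me a false negative. I will measure the maximal-to-basal ratio at 12 and 20 days. If I add miR-9/9* and miR-124, I may see a drop at the first point, but with Ngn2 alone I must wait for the second before judging. Other groups' experience is inconsistent, so I will run ordinary B-27 alongside to see whether medium matters here.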